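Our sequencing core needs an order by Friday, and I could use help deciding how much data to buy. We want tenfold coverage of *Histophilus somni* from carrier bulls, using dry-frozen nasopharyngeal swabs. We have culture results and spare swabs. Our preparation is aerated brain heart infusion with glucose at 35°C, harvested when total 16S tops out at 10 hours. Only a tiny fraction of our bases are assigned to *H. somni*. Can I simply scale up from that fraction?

Check your harvest time before ordering, because it could change the bill severalfold. *H. somni* can keep gaining share after total 16S stops rising, peaking at around 14 hours. Its reputation for needing CO₂ and supplements is no reason to abandon your broth, where it can grow from swabs.

1. Incubate spare culture-positive and culture-negative swabs separately. Collect 1 mL pellets at the outset, then at two-hour intervals from 8 until at least 16 hours.
2. Run *H. somni* qPCR on equal amounts of DNA. Graph the two groups apart so that noncarriers cannot mask the increase.
3. Pick the time when positives are highest and clearly above negatives. The 14-hour estimate has little evidence behind it, so follow your own curve.
4. Sequence a few positive pellets from that time and find the fraction of bases assigned to *H. somni*.
5. Calculate bases needed per sample as desired coverage × genome size ÷ that fraction. For tenfold coverage, this is roughly 22 million divided by the fraction.

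Budget from your weaker positives, since using the median would leave about half the carriers short.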